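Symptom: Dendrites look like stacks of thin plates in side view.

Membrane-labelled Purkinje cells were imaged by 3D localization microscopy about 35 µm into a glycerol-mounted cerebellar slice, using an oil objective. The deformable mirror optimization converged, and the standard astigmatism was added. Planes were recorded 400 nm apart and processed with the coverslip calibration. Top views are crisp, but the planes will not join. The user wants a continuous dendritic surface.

Most people first record a new calibration at depth. This can fix the scale, but the sensitivity stays poor: axial error is about the uncertainty in wx − wy divided by the curve's slope, and that slope has probably fallen. Higher-order spherical aberration outlasts mirror correction, even in glycerol, and suppresses ellipticity.

To confirm, focus through some molecules. If they stay nearly round, reacquire with stronger astigmatism, chosen as follows.

1. Model the point spread function at the measured depth, using your numerical aperture and the sample and oil indices.
2. Refocus the model and cancel the modes your mirror corrects, leaving higher orders in place.
3. Raise the astigmatism until fitted widths reproduce the coverslip calibration. Repeat for other depths, and do not borrow amplitudes from another instrument.
4. Optimize the mirror in the slice, add the calculated amplitude, and record overlapping planes.

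After drift and focal-shift correction, shared features should align and dendrites should look hollow. Beyond roughly 50 µm, background in stained tissue can limit both correction and detection, and extra astigmatism will not help.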